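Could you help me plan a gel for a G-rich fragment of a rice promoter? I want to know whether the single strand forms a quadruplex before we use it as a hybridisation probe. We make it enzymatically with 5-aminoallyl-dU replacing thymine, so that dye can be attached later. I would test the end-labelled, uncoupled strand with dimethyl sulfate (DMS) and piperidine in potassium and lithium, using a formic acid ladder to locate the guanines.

Allow for bands at the substituted positions. In enzymatically made aptamer DNA, aminoallyl-dU is cleaved in both the formic acid/piperidine and DMS/piperidine reactions, so it looks like guanine where thymine would leave a gap. Counting such a band as a purine displaces every later assignment, and the two lanes will still agree.

Whether this carries over to your promoter sequence isn't established, so check it directly. Make the same fragment with thymine, take both versions through DMS/piperidine in lithium buffer, and load them side by side. Look for added bands at substituted positions. Compare the patterns, because modified fragments may run at different heights.

For the folding experiment, prepare the ladder from the modified probe itself. With the sequence in front of you, assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU. Allow a band at each modified site without insisting on one. Then judge quadruplex formation from the true guanines alone, looking for tracts protected in 50 mM KCl relative to 50 mM LiCl.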